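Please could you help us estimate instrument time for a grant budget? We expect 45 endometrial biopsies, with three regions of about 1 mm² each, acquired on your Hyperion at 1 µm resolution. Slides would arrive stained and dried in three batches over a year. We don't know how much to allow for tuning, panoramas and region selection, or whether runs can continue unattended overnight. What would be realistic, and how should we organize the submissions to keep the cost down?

I would budget about 300 instrument hours, or 100 per batch, assuming acquisition at 200 Hz. Your 135 regions total about 135 million pixels at 1 µm resolution. That is roughly 190 hours of pure ablation, or about 200 to 225 hours with stage movement and other overhead.

Allow 30 to 60 minutes for warm-up and tuning per acquisition day, and 20 to 30 minutes per slide for loading, panoramas and region selection. With one biopsy per slide, these add approximately 40 to 50 hours. A further 10 to 15 percent for a pilot, controls and repeats brings the total to around 300. If 400 Hz acquisition is available and suits your panel, ablation time halves and about 180 hours would be reasonable.

Queued regions can normally run unattended overnight, subject to argon supply and facility rules. However, the standard Hyperion holds one slide at a time, so a slide with three regions finishes in about five hours and then waits for someone to change it. Expect about two such slides per day, or roughly two working weeks per batch.

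The best saving is therefore to mount three or four biopsies on each slide, within the accessible imaging area, giving 14 to 20 hours of continuous acquisition and using less antibody. A tissue microarray saves more handling, but small cores can miss variation in endometrium, so I would favor grouped sections. Send annotated H&E scans of adjacent sections, with a backup region for each biopsy, so that selection is quick.

Three batches are fine, provided each contains a mix of study groups and the same control tissue. Send one or two pilot slides before staining the rest. Stained slides keep well when dry and protected from dust, so they can wait for consecutive bookings.

Before submitting the grant, get a written quote confirming the acquisition speed, hourly and overnight rates, and whether tuning, operator time, argon and data storage are charged separately.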